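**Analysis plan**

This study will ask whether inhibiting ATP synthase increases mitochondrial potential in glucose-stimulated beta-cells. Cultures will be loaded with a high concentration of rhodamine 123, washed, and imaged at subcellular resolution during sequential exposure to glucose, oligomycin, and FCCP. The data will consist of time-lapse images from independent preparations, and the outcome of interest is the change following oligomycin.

Conventional analysis averages entire cells, which can mistake oligomycin-induced mitochondrial dimming for hyperpolarization in every replicate. Our primary endpoint will therefore be nuclear fluorescence, a proxy for cytosolic dye.

Nuclear regions must be free of mitochondria on a temporal maximum projection of spatially high-pass-filtered images. Intensities will come from unfiltered images, be background-corrected and divided by baseline, and be required to increase with FCCP. Filtered images will supply a separate mitochondrial trace.

We will infer hyperpolarization only when nuclear fluorescence decreases. Decreases confined to mitochondrial and whole-cell traces will not count.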